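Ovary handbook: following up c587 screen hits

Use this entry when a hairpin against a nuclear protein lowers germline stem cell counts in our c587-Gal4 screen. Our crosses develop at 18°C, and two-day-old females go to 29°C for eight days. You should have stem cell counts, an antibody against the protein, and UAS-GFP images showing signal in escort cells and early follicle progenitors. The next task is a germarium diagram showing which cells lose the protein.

1. Draft the diagram with escort, early follicle and cap cells depleted. Copying GFP misses cap cells, where weak or larval Gal4 activity probably causes silencing despite cool rearing. Leave germ cells unaffected, and label the terminal filament "presumed retained, unverified."

2. Stain knockdowns and controls on the screen's exact schedule. Evidence for cap cell depletion is limited and qualitative, and weak hairpins or stable proteins may spare them.

3. Identify cap and escort cells by PZ1444, position and shape, so that scoring is independent of Gal4.

4. Calculate (knockdown − background) / (control − background) within each cell type, because starting levels can differ.

5. Use germ cells as the staining reference if they express the target. Cap cells are unsuitable because they may be depleted.

6. Repeat with an independent hairpin to confirm the map. Also stain unshifted females, since normal morphology can conceal early depletion. Gal80ts limits developmental knockdown but cannot prevent weak activity after the shift.

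7. List every depleted cell type as a possible source of the phenotype. Separating them requires another driver or cell-specific rescue, verified by staining.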